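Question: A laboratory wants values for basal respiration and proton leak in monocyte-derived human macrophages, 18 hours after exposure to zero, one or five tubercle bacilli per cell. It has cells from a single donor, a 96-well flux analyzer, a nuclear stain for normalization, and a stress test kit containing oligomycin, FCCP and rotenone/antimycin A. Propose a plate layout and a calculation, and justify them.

Model answer: Using the kit in its usual order would make each well its own blank, read after all the treatments. That is risky when samples may respond differently to those treatments, because a blank that shifts more in one group creates a false difference between groups.

Such a shift is known at about five bacilli per cell. Oxygen consumption after FCCP and then the inhibitors can climb past its starting level, probably owing to an oxidative burst. Basal respiration and leak would be underestimated, possibly to below zero. Since uninfected and lightly infected cells are less likely to be affected, the dose response would look too steep.

Both parameters therefore require blanks from wells spared FCCP. I would use 36 wells on one plate, twelve per dose. Six at each dose get the full sequence, and six get oligomycin, vehicle and rotenone/antimycin A at the same times. The mean normalized minimum after the last injection in the vehicle wells is that dose's background. Doses cannot share one, since infection alone can raise it. Basal respiration is then the final baseline reading minus this background, and leak is the oligomycin minimum minus the same figure.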